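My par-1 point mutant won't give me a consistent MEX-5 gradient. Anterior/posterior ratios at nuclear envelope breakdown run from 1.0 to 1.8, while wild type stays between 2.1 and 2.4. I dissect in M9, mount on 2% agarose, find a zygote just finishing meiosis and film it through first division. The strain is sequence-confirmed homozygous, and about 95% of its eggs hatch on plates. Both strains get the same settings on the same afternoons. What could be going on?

My best bet is that you are compressing the zygotes while they establish polarity, which even 2% agarose does. Wild type may tolerate a stress that weakened PAR-1 cannot, so identical mounting doesn't cancel it, and your 95% hatching comes from embryos that never experienced it.

I'd consider these causes, in order:

- Early mounting may be squeezing or osmotically stressing them. Let them polarize in the mother, and in both strains accept only those at pronuclear migration or later when the coverslip lands. Two visible pronuclei are not enough, and don't let younger ones mature on the slide. If you need to film earlier, dissect into Shelton's growth medium, which suits still-permeable meiotic embryos better than M9, and use a poly-lysine coverslip with 30 to 45 µm spacer beads that clear the embryo. Check that mount against late-mounted embryos.
- The allele may be temperature sensitive. A stage can run several degrees above the incubator, so measure at the slide and match your plate temperature.
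- The variation may be real. Even your best ratio is below wild type, so some defect is likely, and embryos may hatch despite a shallow or late gradient. Measure your existing movies again at pronuclear meeting and cytokinesis, keeping stages separate, to see whether the low ones fade during mitosis or catch up.

Not every allele need be sensitive to compression, so test yours. The quickest way is to keep your usual mount but choose embryos already at pronuclear migration or meeting, staging them immediately in transmitted light. Take one image at nuclear envelope breakdown from about ten per strain. Higher or tighter mutant ratios implicate early mounting or filming. To separate those, mount some early and leave them in the dark until breakdown. If that alone helps, reduce your exposure and frame rate.

Also keep some filmed embryos in a humid chamber overnight. If those near 1.0 die, and are far more than 5% of your sample, the procedure is probably harming them. If they hatch, plate viability tells you little about the gradient.

Should the spread persist, image in utero, and if it is there too, report it as variable expressivity, showing individual values for 20 or more embryos. Subtract background before taking ratios, because leaving it in pulls dim embryos toward 1.0.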